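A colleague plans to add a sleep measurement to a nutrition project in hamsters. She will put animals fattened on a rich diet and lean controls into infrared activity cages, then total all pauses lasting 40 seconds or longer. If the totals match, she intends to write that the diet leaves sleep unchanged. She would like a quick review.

Matching totals would not support that sentence. In diet-induced obese male mice, pauses in beam breaks fail to recover the extra one to two hours of daily sleep known from EEG, even though the counts show reduced activity. Whether hamsters share this problem is unsettled, so treat their pause totals as unvalidated for sleep. She should report the beam counts as locomotor activity, record EEG/EMG in both groups under the same housing, and base her sentence on daily sleep scored from those recordings.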